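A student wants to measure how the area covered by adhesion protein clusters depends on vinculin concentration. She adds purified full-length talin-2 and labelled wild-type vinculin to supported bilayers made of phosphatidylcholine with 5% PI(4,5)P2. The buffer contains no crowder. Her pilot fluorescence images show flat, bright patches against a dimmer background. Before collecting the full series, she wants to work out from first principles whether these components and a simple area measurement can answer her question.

Bright patches arise when talin becomes available for binding and the proteins link into a network, which concentrates the label in part of the field. The design follows from asking what makes talin available.

1. Start with the resting proteins. Both are autoinhibited, so something must open at least one of them before a network can grow.

2. Suppose they were alone in solution. Vinculin would have to engage closed talin, and in low-salt, crowded buffer that requires disrupting both of its head–tail contacts. One would use full-length vinculin with N773A/E775A plus K944Q/R945Q/K1061Q, since the first pair weakens only one contact.

3. Compare that with the actual sample. The bilayer contains 5% PI(4,5)P2, which recruits and opens talin. On such membranes, talin-2 and wild-type vinculin form flat clusters without crowder. The condition in step 2 does not hold, so she should keep her wild-type protein. The mutant could even confuse matters, because its altered tail residues are implicated in lipid binding.

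4. Fix everything except the variable of interest. She should hold talin concentration, lipid composition, final salt and incubation time constant while titrating vinculin. She should also keep the labelled fraction and microscope settings the same.

5. Turn the images into areas. After correcting for background and uneven illumination, she should apply one segmentation rule throughout. Every pixel covers the same membrane area, so coverage equals the number of cluster pixels divided by the number of membrane pixels analysed. Area is the appropriate measure because the clusters are flat.

6. Check the source of the signal. Bilayers without PI(4,5)P2 test dependence on the lipid, and samples without talin reveal any patches that vinculin makes alone.

7. Average the fields within each bilayer, and plot coverage against vinculin concentration with independent bilayers as replicates.

Her components and her planned measurement are suitable, and she can collect the series.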